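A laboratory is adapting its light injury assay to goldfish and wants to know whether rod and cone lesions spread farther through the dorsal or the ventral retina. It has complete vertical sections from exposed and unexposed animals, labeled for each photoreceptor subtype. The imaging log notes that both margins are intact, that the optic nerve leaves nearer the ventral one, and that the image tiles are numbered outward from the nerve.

The nerve is off center. Light injures the tissue it reaches, regardless of where axons exit. On an arc of length L, measured from the ventral margin, a nerve at n < L/2 therefore mislabels any damage between n and L/2 as dorsal. Rescaling cannot move it back.

Instead, intersect each subtype's lesion, running from a to b, with the two equal halves. Ventral extent is max(0, min(b, L/2) − a), and dorsal extent is max(0, b − max(a, L/2)). Divide each by L/2.

This can reverse zebrafish rod results. For goldfish, check by plotting the borders against both landmarks.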